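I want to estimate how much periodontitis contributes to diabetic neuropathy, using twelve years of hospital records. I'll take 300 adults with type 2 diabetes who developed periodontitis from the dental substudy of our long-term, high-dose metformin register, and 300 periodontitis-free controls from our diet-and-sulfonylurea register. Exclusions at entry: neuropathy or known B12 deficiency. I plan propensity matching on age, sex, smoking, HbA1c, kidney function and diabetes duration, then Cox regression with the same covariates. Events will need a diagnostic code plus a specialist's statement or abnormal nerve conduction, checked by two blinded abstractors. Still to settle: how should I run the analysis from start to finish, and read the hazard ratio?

Let's draw our two groups and write down where each comes from. Everyone with periodontitis takes long-term, high-dose metformin, while the controls come from a diet-and-sulfonylurea register. Any effect of treatment will therefore appear as an effect of periodontitis.

Does that matter for nerves? Metformin reduces B12 absorption, increasingly with dose and duration, and deficiency causes a neuropathy that resembles the diabetic kind. Excluding known deficiency at entry misses both undiagnosed cases and those developing over twelve years. Our blinded abstractors cannot fix this, because these patients have real neuropathy, can have abnormal conduction, and are readily coded as diabetic.

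Now we size it. Roughly 10 to 20% of such users might develop low B12, though only some will get neuropathy. If that adds five percentage points to a background risk of 25%, we get a ratio around 1.2, comparable to a plausible periodontal effect. Matching on our six covariates leaves this untouched, and we cannot adjust for metformin because it coincides with periodontitis. Censoring recognised deficiency would still leave the unrecognised cases and other differences between registers.

As designed, then, we would probably get an inflated hazard ratio that cannot be attributed to periodontitis, so we must change the sampling first. We draw dentally examined, periodontitis-free controls from the same metformin substudy. We start each exposed patient's clock at periodontitis diagnosis and select controls still free of both conditions on that date. We match on the planned covariates plus prior metformin dose and duration, baseline B12 and supplementation, and check balance. We then fit the Cox model with robust errors, censor at death or last visit, handle later periodontitis in controls as time-varying, and check proportional hazards. A sensitivity analysis separates B12-associated events. We read the resulting ratio as the adjusted association of periodontitis with neuropathy among metformin users.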